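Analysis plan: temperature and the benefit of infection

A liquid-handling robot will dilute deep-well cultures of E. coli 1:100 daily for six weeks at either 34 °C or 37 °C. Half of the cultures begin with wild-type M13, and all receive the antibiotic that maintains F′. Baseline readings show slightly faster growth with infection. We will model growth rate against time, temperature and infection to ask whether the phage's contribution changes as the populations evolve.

Starting labels cannot define infection in this model. Repeated dilution can eliminate M13 from most cultures, even with its receptor maintained, while their growth stays fast. The robot will therefore supply all wells with freshly revived uninfected ancestor at each dilution, at one ancestral cell per 99 transferred. Evidence for this ratio is limited, so we will pilot it at both temperatures. Filtrates from all wells will be spotted on susceptible overlays every five days and at completion, and negative cultures tested by PCR. Wells that stop producing phage will be reported separately.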